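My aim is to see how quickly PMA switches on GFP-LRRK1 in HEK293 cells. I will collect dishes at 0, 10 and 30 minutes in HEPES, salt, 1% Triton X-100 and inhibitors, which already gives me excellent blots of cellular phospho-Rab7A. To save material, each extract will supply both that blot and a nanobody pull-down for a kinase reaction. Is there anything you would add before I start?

One Triton extract is feeding both of your readouts, and it suits only the cellular blot. LRRK1 captured from Triton comes down in normal amounts but phosphorylates Rab7A poorly. Plate paired dishes for each time. Lyse one as planned for blotting, and the other in 0.3% CHAPS or 1% digitonin, with Triton-free washes, to retain activity nearer that of recombinant kinase. Those extracts contain about half as much Rab7A, so never compare raw bands between buffers. The activity loss is not yet well characterized, so gauge it by assaying one pair beside recombinant LRRK1.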